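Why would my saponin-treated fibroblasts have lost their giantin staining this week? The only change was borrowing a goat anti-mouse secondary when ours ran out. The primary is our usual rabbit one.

The borrowed secondary is almost certainly the cause, because anti-mouse won't detect your rabbit primary. You need an anti-rabbit secondary, and you can probably rescue the same coverslips.

1. If they are mounted, remove any sealant and soak them in PBS until they slide off freely.
2. Wash, then block for 20 to 30 minutes in your usual buffer with saponin.
3. Add anti-rabbit secondary at your usual dilution, typically 1:500, for an hour in the dark. Keep saponin in this step and the washes, since its permeabilisation is reversible.
4. Wash three times and remount.

The primary should still be bound, so the Golgi ribbon should reappear beside the nucleus. If it is faint, repeat both the primary and secondary incubations.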